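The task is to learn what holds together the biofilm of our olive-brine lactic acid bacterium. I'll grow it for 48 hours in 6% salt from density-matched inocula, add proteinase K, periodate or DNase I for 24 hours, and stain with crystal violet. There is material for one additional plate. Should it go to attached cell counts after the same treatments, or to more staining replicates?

Unequal seeding is the obvious worry, and matching the inocula deals with it. Less obvious is that all my evidence would come through one proxy, whose calibration the treatments might shift. A reading is roughly amount multiplied by response per unit amount. Repeating it sharpens the product without ever separating the factors.

For me those factors are retained biomass and violet bound per unit of it. If trimming proteins or sugars increases the second, more replicates could leave me very confident that two degradative reagents stimulate growth, when they do nothing of the sort.

So the plate goes to counts. Established biofilms of this type can stain more heavily after either protease or periodate. A slacker layer that still clings to the well is a possible explanation, though unproven. Heavier stain with level or lower counts would point to dye binding, whereas higher counts would point to growth or better survival of the washes.

I'll match each control to the whole reagent buffer, subtract cell-free blanks, and take pictures before dissolving the dye in case coverage widens. I also mustn't treat the DNase wells as a formality. Two days' growth doesn't exclude an extracellular DNA scaffold, and that enzyme can reduce staining in spent medium at this salinity. If its treated-to-control ratio falls below one, I'll report that as support for DNA helping to retain or build the biofilm.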